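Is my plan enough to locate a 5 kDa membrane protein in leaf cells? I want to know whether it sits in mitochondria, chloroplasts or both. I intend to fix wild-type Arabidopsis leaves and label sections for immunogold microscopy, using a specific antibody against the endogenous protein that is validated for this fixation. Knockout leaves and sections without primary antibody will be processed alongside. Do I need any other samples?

Your samples cover it. Proteins this small need extra comparisons when they are located through split-YFP fusions, where one fragment pairing can miss an organelle and the tagged end can change the destination. In that assay you would image both pairings and both termini.

Your antibody detects the plant's own untagged protein after fixation, so no fusion can redirect it and there are no fragments to exchange. Sample fields systematically, count gold particles per organelle area, and compare with your knockout and antibody controls. Run the labeling as planned.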